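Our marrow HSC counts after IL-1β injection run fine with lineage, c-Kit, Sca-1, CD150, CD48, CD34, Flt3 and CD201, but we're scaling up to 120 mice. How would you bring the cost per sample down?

I'd save most by using less antibody per mouse and trimming the panel to lineage, c-Kit, Sca-1, CD150 and CD48, plus a cheap viability dye such as DAPI for unfixed cells. Flt3 adds little once you gate CD150⁺ CD48⁻ cells, and CD34 and CD201 are often dispensable for counting. Sca-1 can shift with inflammation, but don't assume CD201 is a stable substitute. HSCs downregulate it within hours of LPS or G-CSF, and if IL-1β does the same, requiring it would mimic cell loss.

You can test this for free by regating your existing control and treated files without Flt3, CD34 and CD201. If counts per femur and the treatment effect hold, confirm with a side-by-side stain on three or four mice per group. If they don't, overlay Sca-1 and CD201 between groups before restoring whichever marker closes the gap. Fewer CD201⁺ cells within a stable total suggests marker loss, so leave it out of the gate, whereas brighter Sca-1 with a rising total suggests progenitor contamination. You'll still want Flt3 for conventional MPP subsets, and CD34 if your endpoint is specifically CD34-negative HSCs.

Next, titrate each antibody over five or six twofold dilutions at your final cell number and volume, including treated marrow. Many work at a half to a quarter of the suggested amount. Stain three to five million cells from one femur in 50 µL in a 96-well plate, using a master mix with 10% extra. Without CD34, 30 minutes on ice is enough. Mixing your own lineage cocktail in one color is usually cheaper at this scale, and depletion columns are unnecessary for counting.

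If you pay for the cytometer by the hour, lyse red cells and use a plate loader if available. Still aim for 100 to 200 HSC events per mouse, which gives about 7 to 10% counting error. You can skip counting beads if you have a volumetric instrument or reliable total femur counts. Pool spare cells for one set of gating controls per run, but keep the experimental mice separate.

Finally, ask for a bulk quote on single lots once you know your titers. Harvest in batches of 20 to 24 with every group represented, so that one bad day doesn't cost you a whole treatment arm.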